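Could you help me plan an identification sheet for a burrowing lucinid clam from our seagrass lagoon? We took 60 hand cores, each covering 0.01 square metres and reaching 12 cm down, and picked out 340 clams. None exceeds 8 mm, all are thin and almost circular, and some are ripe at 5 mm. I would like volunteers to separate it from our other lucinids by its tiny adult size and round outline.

A collection like yours forms when one corer repeatedly takes small plugs from the same upper layer. Anything living below that layer is missed every time, and anything scarce is easily missed too. Ripeness does not settle the matter, since clams can grow and change outline after they first breed. I would do the following before printing.

First, and most usefully, dig broad pits well below 12 cm at several sites and sieve the layers separately. More hand cores would add little. Yours total 0.6 square metres, so the approximate 95% upper density limit, 3 divided by area, still allows five large clams per square metre within the cored layer, or more if they cluster.

Next, look through local collections for big shells under other names, linking them to yours by larval shell or DNA. Plot height-to-length ratio against length to see whether the outline is still changing.

Your clam may really be tiny, and pits yielding nothing larger would support that. Until then, print: "To 8 mm in shallow cores, ripe at 5 mm; final size and outline unconfirmed."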